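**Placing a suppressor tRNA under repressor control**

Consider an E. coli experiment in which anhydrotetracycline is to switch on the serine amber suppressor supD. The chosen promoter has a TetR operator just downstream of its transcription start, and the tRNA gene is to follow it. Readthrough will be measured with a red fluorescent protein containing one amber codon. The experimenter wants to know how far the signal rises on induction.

An operator in this position becomes part of the RNA. Because RNase P removes the leaders of natural tRNA precursors, designers often assume that such an addition is harmless. In fact, a direct operator fusion can deprive a suppressor of all activity, even when promoter and tRNA gene are both correct.

The remedy is to give the transcript its own cleavage site. Retain the operator, follow it with a hammerhead ribozyme, and follow that with the tRNA. Make the ribozyme's 5′ arm complementary to the beginning of the tRNA, so that cleavage falls immediately before position 1. A natural leader inserted after the operator cannot be assumed to do the same job.

Both the loss of function and its repair are known from supP under the lactate-responsive LldR promoter. Other pairings, including this one, may tolerate direct fusion, and a fusion already shown to give strong, well-repressed readthrough can be retained. For a new TetR–supD cassette with no such record, include the hammerhead and measure induced and uninduced fluorescence against a suppressor-free control.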